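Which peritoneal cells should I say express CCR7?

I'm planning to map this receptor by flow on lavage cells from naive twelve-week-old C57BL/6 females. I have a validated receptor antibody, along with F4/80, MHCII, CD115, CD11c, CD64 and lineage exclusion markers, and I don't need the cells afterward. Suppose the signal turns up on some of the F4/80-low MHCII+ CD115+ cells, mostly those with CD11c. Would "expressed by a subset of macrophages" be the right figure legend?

Best answer: Hold off on that legend. CD115+ CD11c+ cells in that gate are a blend of monocyte-derived macrophages and what are likely conventional dendritic cells (cDCs), and your signal could sit on either. CD64 is no help in choosing between them.

Do your receptor and other surface stains, then fix, permeabilize and stain RELMα. Draw its gate from a fluorescence-minus-one tube. With dead cells, T cells, B cells and granulocytes removed, show the receptor on four F4/80-low MHCII+ populations: CD115+ CD11c− macrophages, CD115− CD11c+ cDCs, RELMα+ double positives and RELMα− double positives.

You might ask whether this guarantees a clean assignment. For the RELMα+ cells, the assignment is solid in resting females of your strain. They depend strongly on CCR2 for replacement, so you can call them monocyte-derived macrophages. For the negative cells it is only an inference. Being cDCs would explain why the whole double-positive subset shrinks without Flt3L, but monocytes are RELMα-negative as well. If that's where your receptor is, write "expressed by RELMα− CD115+ CD11c+ cells, probable cDCs" and give them their own histogram.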